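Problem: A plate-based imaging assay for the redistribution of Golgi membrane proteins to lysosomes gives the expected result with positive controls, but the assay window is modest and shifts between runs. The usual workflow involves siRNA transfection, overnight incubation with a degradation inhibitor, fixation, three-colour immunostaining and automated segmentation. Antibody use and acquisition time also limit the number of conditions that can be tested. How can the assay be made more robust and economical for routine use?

The best investment is probably a stable, low-expressing line carrying the Golgi protein with a lumenal mCherry tag. Because mCherry survives in lysosomes, it can replace both an antibody and the overnight inhibitor, a likely source of variability. Validate it once against the existing assay.

Meanwhile, reverse transfect with frozen cells from one batch, use single-use inhibitor aliquots, and compare 6, 12 and 18 hour treatments. If the inhibitor is bafilomycin, try E64d, leupeptin and pepstatin A alongside it, since overnight bafilomycin can hold some proteins in the Golgi and so narrow the window. Measure the fraction of each cell's signal within a LAMP1 mask, normalise to controls on every plate, and track Z′. If transfection drives the drift, a lethal control siRNA will reveal it.

To economise, use 384-well plates with buffer in the edge wells, titrate directly conjugated antibodies, and acquire one plane at 20x or 40x, stopping at about 500 cells per well.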